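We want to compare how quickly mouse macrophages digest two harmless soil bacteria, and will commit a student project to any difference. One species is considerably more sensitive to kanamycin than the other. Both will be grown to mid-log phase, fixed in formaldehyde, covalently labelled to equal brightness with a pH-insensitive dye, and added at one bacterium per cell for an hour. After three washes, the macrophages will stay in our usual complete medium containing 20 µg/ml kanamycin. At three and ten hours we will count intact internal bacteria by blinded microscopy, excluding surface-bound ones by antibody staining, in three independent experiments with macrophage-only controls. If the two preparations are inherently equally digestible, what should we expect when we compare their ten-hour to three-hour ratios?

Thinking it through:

Kanamycin catches my attention because macrophages take up medium by pinocytosis, so over ten hours an aminoglycoside can reach compartments holding bacteria. With live organisms, that could kill the sensitive species sooner and make it seem more digestible. But these bacteria are fixed before they meet the macrophages. Kanamycin acts by disrupting protein synthesis, and fixed cells have none to disrupt, so their difference in sensitivity has nothing to act on. Any effect of the drug on the macrophages themselves is shared by both groups.

Formaldehyde also cross-links proteins, and the covalent dye modifies bacterial surfaces. Either could slow digestion, perhaps unequally for different cell envelopes. That would matter when extending the findings to living bacteria, but the question stipulates that the preparations are equally digestible, which already includes those treatments. Fixation also prevents either species from replenishing its numbers by dividing.

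Could one simply become invisible sooner? Phagosomes acidify, but the dye is insensitive to pH, and both preparations start equally bright. Dye can linger in debris after digestion, which would confuse a total fluorescence measurement, whereas blinded counts of intact bacteria largely avoid that. The macrophage-only controls show what autofluorescent granules look like.

Uptake might well differ between species. However, if one is engulfed twice as readily, both its three-hour and ten-hour counts double, and the factor cancels in the ratio. At one bacterium per cell, digestive capacity is unlikely to be saturated. Three washes and the two hours before the first count leave little room for late entry, and antibody staining excludes those still outside. Macrophage division over seven hours should dilute both similarly.

The two ten-hour to three-hour ratios should therefore be about the same, within the scatter of the three experiments, with both below one if appreciable digestion occurs. I am confident that the unequal kanamycin sensitivity will not manufacture a difference for a student to chase, and I would run the comparison as described.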